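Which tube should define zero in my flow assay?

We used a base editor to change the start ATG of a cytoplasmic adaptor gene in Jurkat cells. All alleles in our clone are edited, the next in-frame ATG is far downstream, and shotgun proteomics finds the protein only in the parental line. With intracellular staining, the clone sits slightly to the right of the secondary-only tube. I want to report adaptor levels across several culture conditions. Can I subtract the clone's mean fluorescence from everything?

Subtracting the edited clone is standard, but it assumes that the clone makes nothing. A transcript without its start codon can still yield protein, probably from a later in-frame ATG, even one behind many out-of-frame ATGs. Shotgun proteomics can miss that remainder entirely. You could be removing up to roughly a tenth of the parental signal from every condition. That ceiling comes from a single large protein, so yours may leak more or not at all.

To find out, delete the whole gene in a separate clone, check the locus for rearrangements, and confirm by qRT-PCR that the transcript is gone. Fix, stain and acquire parental, base-edited and deletion cells together, keeping all events on scale. Calling their mean intensities W, M and N, calculate the residual fraction as (M − N)/(W − N).

If M and N are indistinguishable across replicates, your proposed blank is fine. Otherwise, use N. Meanwhile, subtract only the secondary-only tube, and report the clone's small shift as possible residual protein.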